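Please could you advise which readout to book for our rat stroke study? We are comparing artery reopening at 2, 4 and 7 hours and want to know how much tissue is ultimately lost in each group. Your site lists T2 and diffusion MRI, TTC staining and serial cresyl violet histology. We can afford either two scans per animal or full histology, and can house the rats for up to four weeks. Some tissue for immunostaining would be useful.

Book serial cresyl violet histology at four weeks. By then swelling has resolved and the infarct has largely cavitated, whereas early measurements can mistake delayed damage for rescued tissue.

Request perfusion fixation and 20 to 40 µm sections every 0.5 to 1 mm. Have a blinded assessor subtract surviving tissue on the stroke side from the opposite hemisphere, excluding ventricles and cavities, to capture shrinkage too. Keep adjacent sections in cryoprotectant for immunostaining.

MRI, at 24 to 48 hours and four weeks, is better only if you need each animal's lesion progression. TTC suits the first few days and is unreliable later.

Allow extra animals for the seven-hour group and report deaths by group, because losing the largest strokes will flatter late reopening. In hypertensive rats, late reopening can give larger early infarcts than permanent occlusion. This varies between labs and may not last, so check with a permanent group if affordable.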